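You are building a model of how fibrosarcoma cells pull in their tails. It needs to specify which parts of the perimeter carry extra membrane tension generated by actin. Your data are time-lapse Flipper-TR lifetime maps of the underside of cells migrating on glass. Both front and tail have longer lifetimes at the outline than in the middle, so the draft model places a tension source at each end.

**Does the bright tail justify a rear source?**

No. Adhered membrane reads about 0.25 ns below free membrane. Free membrane curving upward at the outline therefore creates a 1–2 µm rim, even during retraction.

**What would justify a source?**

Look for a roughly linear decline continuing beyond the rim, over about 10 µm. A rim followed by a low plateau indicates no long-range gradient.

**Which profile should the model use?**

Use Δτ(d) = τ_untreated(d) − τ_arrested(d), where d is distance from the outline and the controls are shape-matched, actin-arrested cells. Converting this to tension requires cell-specific calibration.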